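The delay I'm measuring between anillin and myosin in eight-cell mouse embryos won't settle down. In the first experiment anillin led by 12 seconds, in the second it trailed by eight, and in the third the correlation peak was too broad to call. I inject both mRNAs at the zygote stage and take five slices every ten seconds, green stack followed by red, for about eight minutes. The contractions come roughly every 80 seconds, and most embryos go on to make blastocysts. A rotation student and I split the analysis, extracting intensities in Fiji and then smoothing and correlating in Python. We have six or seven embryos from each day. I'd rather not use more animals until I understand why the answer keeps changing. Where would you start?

I'd start with the analysis, because leading by 12 seconds and trailing by eight could be the same delay with its sign flipped. Both of you should process the same three movies, plus a trace paired with a copy delayed by two frames.

Opposite signs point to swapped channels or correlation arguments. Different magnitudes suggest smoothing or region choice. Rerun everything through one script, using matching cortical regions, detrending and at most a centered three-frame average, since heavy smoothing broadens peaks.

Correct the timestamps too, as acquiring red later makes it appear early by one stack's duration. Then interpolate each peak and plot lags per embryo.

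If they still straddle zero, the delay is probably below your resolution. Only then use more embryos, imaging one plane every two seconds, ideally with simultaneous channels.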